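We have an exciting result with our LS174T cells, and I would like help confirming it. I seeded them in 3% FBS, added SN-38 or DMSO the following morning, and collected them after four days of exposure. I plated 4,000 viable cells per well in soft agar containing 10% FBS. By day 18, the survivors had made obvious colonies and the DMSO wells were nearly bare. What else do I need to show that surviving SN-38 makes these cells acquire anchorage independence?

Most people would repeat the same pair and quote a fold increase, but that would reproduce any problem with the baseline. LS174T cells can already grow in agar. Five days in 3% FBS can almost abolish that growth, and 10% in the gel does not reliably bring it back. The evidence is qualitative and limited to this line, so verify it in your stock.

Run DMSO and SN-38 in both 3% and 10% FBS, holding serum constant from seeding. At the very least, add a 10% DMSO flask. Harvest everything alike into full serum, retain the large, granular survivors, and plate equal viable numbers in triplicate. On day 18, calculate colonies per viable cell plated and take SN-38 minus DMSO within each serum level.

Look at the 10% DMSO wells before the others. If they grow while viable 3% controls stay bare, your original baseline was suppressed. Survivors that outperform only that baseline may have kept or recovered an existing ability. Claim a broader gain if SN-38 raises efficiency after both precultures.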